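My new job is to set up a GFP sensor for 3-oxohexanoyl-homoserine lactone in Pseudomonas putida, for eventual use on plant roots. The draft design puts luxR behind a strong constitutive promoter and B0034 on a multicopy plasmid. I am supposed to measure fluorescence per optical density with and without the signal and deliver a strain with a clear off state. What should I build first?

That much activator could turn GFP on unprompted. For strongly expressed BjaR in E. coli, moving from B0034 to B0033 cuts leak about tenfold and even boosts output, while demanding more inducer. Those gains are unproven for LuxR or Pseudomonas, so I won't promise a brighter sensor, and this host may need the stronger site. Still, it's the sensible first move. I'll give luxR B0033, leave GFP alone, and compare against the draft at zero, working and saturating signal. If background falls and the working-dose response holds, B0033 stays.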